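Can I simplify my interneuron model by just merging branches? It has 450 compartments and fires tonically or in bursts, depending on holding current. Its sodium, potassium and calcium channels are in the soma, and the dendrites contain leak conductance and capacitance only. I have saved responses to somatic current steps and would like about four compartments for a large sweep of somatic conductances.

Yes, ordinary merging is appropriate here. It causes trouble when firing depends on separate somatic and dendritic spike generators, because shortening the tree brings them too close together. That can cost a Purkinje model its tonic phase or a neocortical pyramidal model its bursts, and is the reason for inserting and tuning a long, active coupling compartment. Your dendrites have only leak and capacitance, so there is no second generator to keep at a distance.

Keep your soma as it is and group the branches into three successive cylinders. Calculate each radius as √(Σrᵢ²) and each length as Σ(lᵢrᵢ)/Σrᵢ, where rᵢ and lᵢ describe the branches in that group. Divide the old dendritic area by the new one, then multiply dendritic specific capacitance and leak density by the result. This approximately preserves the load on the soma.

Replay your current steps and compare input resistance, charging time, firing rate and the holding current at which bursting begins. If those agree, go ahead with the sweep.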